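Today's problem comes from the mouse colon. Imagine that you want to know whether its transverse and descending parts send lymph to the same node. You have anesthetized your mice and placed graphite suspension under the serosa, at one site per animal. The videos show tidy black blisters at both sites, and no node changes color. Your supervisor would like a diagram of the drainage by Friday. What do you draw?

If you hurry, you will draw two segments that drain to none of those nodes, and you will be wrong about both. Graphite sits in the wall without visibly draining, however well you inject it.

You might reach for India ink next, but it gives the same false negative. You might try 2% Evans blue or Chicago blue, and those do drain within minutes, but they spread so far that your diagram would gain arrows it should not have.

What you want is black Chinese calligraphy ink, such as AMI. It stays local, and the node darkens within seconds. Why should two carbon inks differ? It could be particle size, clumping or binder, but that is untested. We also have only qualitative observations on one brand of each, in this tissue.

So begin by trying your own ink, straight from the bottle, in the ileum. You need to see a compact deposit, a dark lymphatic and a dark node inside a minute.

Then turn to the colon in fresh anesthetized animals. Get the nodes in view and the camera running before you inject, or you will miss the event. Hold a 29G needle horizontally with the bevel up, and put in 10 µl. Look for the little subserosal pocket, which tells you that you are not in the lumen. Follow the black line to its node, and take your photograph at one minute. If your pockets are good and nothing moves, change the ink before you doubt your hands.

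You should find that the transverse colon marks a small colonic node and the descending colon marks the caudal node. To confirm it, inject fluorescent antigen at those sites in separate mice, wait 24 hours, and examine the nodes one by one with flow cytometry. The labeled dendritic cells should be where your arrows point.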